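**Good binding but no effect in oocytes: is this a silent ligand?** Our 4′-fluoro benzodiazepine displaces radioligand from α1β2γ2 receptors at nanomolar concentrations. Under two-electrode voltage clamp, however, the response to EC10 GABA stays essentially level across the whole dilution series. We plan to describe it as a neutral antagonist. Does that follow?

**Best answer:** Level curves arise either when a ligand does nothing to the current or when its benzodiazepine-site potentiation balances inhibition elsewhere. A 4′ halogen makes the second possibility worth testing, although the evidence is sparse.

Repeat the entire 1–3000 nM series with and without 3 µM flumazenil, at least four times independently. Calculate I(GABA + flumazenil + compound) / I(GABA + flumazenil), corrected against time-matched controls. A concentration-dependent fall, with a plateau whose confidence interval excludes 1, points to opposing actions. Call your ligand silent only if both curves remain flat.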